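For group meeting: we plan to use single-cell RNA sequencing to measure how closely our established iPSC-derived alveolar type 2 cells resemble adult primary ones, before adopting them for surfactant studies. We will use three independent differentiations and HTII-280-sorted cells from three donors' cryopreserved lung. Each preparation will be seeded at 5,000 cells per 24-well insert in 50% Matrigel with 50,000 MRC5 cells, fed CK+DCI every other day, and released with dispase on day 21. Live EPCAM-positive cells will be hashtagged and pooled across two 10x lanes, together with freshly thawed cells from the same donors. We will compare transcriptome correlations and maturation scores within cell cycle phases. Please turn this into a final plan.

Growing both cell types in the same matrix and medium removes many trivial reasons for them to differ, and pooling hashtagged samples across both lanes keeps lane effects apart from cell origin. Proliferation could make the iPSC-derived cells look immature, but we already compare within cell cycle phases. EPCAM sorting should remove nearly all the fibroblasts, and any stragglers will be easy to recognise.

Could the primary cells lose maturity over 21 days and flatter the comparison? Quite possibly, but the freshly thawed cells from the same donors will reveal that drift. They carry their own thawing and dissociation stress, so we should expect some differences unrelated to maturity, though these are unlikely to erase the surfactant programme.

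What about the iPSC-derived cells themselves? Such cells are normally maintained without feeders and at higher density, and we assume that is how we would use ours for surfactant work. Here they would spend three weeks sparsely seeded among ten times as many MRC5 cells. Fibroblast signals could alter their maturation or push them towards transitional states, and the primary cells might move the same way. We could then see close agreement created by co-culture, or reject a good model because co-culture degraded it. We cannot confidently predict which. The thawed cells tell us what these conditions did to the primary cells, but nothing yet tells us what they did to ours.

So we will keep the design and add one arm, growing each of the three differentiations in parallel under the conditions intended for the surfactant studies. We will harvest these on the same day, with the same dispase treatment and sort, and hashtag them into both lanes, giving twelve samples. Adoption will rest on how that arm compares with the freshly thawed cells, while the matched co-cultures show how much of the gap persists in a shared environment.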